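A hasty reader sees a reporter go dark and concludes that the activator under test works. In rodent malaria parasites, though, the switch-off drug removes both the candidate activator and its DNA-binding carrier, TetR, from the gene. The carrier alone can drive expression, by an unknown mechanism.

The same reader would attribute every chromosome-doubled plant shoot to the drug in which the stem pieces were shaken. But shaking in drug-free solvent and medium can also produce such shoots, perhaps through handling stress.

Both readings overlook what accompanies the supposed active ingredient.

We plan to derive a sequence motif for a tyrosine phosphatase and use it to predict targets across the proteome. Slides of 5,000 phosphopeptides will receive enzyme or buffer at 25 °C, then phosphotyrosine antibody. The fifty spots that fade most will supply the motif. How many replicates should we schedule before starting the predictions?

Here too, the treatment delivers more than the activity of interest, and its side effects will recur in every replicate.

| | Credited | Also present | Fair comparison |
|---|---|---|---|
| Parasite | Activator | TetR | TetR alone |
| Plant | Drug | Solvent, shaking | Drug-free shaking |
| Array | Catalysis | Protein, contaminants | Inactive enzyme |

Protein that binds certain sequences could hide them from the antibody, producing a consistent motif for the wrong property.

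No number of replicates turns signal loss into proof of dephosphorylation. Inactive enzyme can produce more hits than active enzyme, for reasons still unknown, so schedule three checks first.

- Run a catalytic mutant at equal concentration in each replicate. Unlike drug-free shaking, it is no simple baseline to subtract, because cysteine mutants can trap real substrates.
- Strip additional slides, including buffer slides, with 6 M and then 3 M urea for 20 minutes each, wash with water and stain. Restored signal indicates masking by bound protein.
- Assay soluble top hits and a random non-hit by HPLC, keeping the motif provisional until the hits yield product and the non-hit does not.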